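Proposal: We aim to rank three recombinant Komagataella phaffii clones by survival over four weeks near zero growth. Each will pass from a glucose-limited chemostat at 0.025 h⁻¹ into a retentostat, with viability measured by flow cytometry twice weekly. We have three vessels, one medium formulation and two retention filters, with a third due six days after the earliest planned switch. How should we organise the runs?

Review: The equipment invites you to leave one culture waiting while the others proceed. Waiting is itself a treatment, and living material may still show it long after everything has been made equal. Visceral fat from a fasted rat, for example, fails to respond to angiotensin II in the same culture medium in which fat from a fed rat responds, probably because fasting depletes a signalling protein.

Your chemostat is the donor's last day, so to speak. Whichever clone waits for the third filter risks being ranked as fragile and discarded because of the timetable.

For recombinant K. phaffii at your rate, switching on day 18 rather than day 12 can lower later viability and biomass yield and almost double maintenance. Neither nominal steady state nor the small number of extra generations rules this out. The cause is unknown, and with evidence from one strain and two durations, no safe upper limit is established. Give all three clones the same chemostat phase of about seven volume changes, or 280 hours, and confirm steady state before switching. Count backward from each filter's availability, and inoculate the third vessel six days later.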